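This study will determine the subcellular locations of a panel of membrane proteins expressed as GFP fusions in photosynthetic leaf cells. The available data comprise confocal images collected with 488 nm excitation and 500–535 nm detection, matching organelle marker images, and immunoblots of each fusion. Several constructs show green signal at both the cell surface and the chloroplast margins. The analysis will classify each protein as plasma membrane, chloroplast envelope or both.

Envelope classification will require lifetime or spectral identification of GFP at the margin. Chloroplast autofluorescence can mimic envelope labeling in this detection band, so ring shape, separation from red chlorophyll emission, marker overlap and intact protein will not suffice.

1. Because evidence on the artifact is narrow, its local brightness will be measured in GFP-free cells under identical acquisition and display conditions.
2. The primary test will compare green-channel lifetimes at the margin with those of unambiguous GFP (expected near 2–3 ns) and the chloroplast interior (usually shorter). If lifetime equipment is unavailable, spectra will be unmixed using GFP and unlabeled chloroplast standards.
3. Cells will be reimaged after wavelength optimization, beginning with 482 nm excitation and a 525–542 nm window.
4. Margins that lack GFP's signature, or disappear while reference GFP persists, will be scored as autofluorescence.
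5. Verified GFP will be assigned to a membrane using markers or immunogold labeling.

Untested margins will be recorded as possible autofluorescence. Negative results will be reported as no detectable envelope GFP, which does not exclude small amounts.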